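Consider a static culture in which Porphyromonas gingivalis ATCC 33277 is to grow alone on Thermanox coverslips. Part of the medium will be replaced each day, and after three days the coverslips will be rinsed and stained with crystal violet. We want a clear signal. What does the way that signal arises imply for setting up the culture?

The signal is background plus dye held by whatever remains attached after feeding and rinsing. Subtracting a medium-only coverslip therefore measures retained biomass, which need not track the number of cells seeded. Indeed, heavier seeding here can reduce or abolish the biofilm, whereas a final A600 of 0.01 stains clearly.

The cause is unknown, but choosing by retained biomass works regardless. Hence, start at 0.01. If a heavier inoculum disappoints, compare it with 0.01 on identically handled replicates from one culture before adding cells. If it retains clearly less, try the lighter seeding first.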